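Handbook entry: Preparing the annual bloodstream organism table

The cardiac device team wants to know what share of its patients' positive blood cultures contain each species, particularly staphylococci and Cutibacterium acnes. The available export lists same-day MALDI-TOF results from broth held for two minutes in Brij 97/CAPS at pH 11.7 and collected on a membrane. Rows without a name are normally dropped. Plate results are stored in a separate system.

1. Restore the unnamed rows. This preparation can miss C. acnes entirely and often misses Neisseria meningitidis, reportedly because the buffer lyses them and filtration removes the remains. Dropping blanks therefore undercounts these species and inflates the others' shares.

2. Link every bottle to its colony identifications, including anaerobic subculture of untreated broth. This matters most, because those organisms never met the buffer. Plates also reveal mixtures, which usually yield only one direct name.

3. Calculate each share as bottles growing that species divided by all culture-positive bottles, so that the table rests on subculture.

4. For each species, divide correct direct identifications by bottles growing it. Good overall agreement can conceal one organism's complete absence, and no multiplier can correct a count of zero.

5. Before using direct results alone, test each target in seeded bottles containing blood, with Escherichia coli as a control. A thick wall does not guarantee tolerance. Evidence for the loss is limited and varies between laboratories, so establish whether it happens here.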